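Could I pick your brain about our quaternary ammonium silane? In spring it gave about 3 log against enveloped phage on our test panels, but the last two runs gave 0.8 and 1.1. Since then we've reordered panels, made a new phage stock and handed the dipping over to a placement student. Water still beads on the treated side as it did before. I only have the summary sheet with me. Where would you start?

I'd start with the dipping, particularly the bath age and cure. Diluted silane condenses over time, and an old bath or shortened cure can leave little bound quat. Beading won't tell you much, because a poor layer can still repel water. Watch the student do a batch, and ask about rinsing too, since better rinsing could mean the spring result came partly from loose quat.

Next I'd suspect the phage stock, as a cruder or less diluted lysate carries more debris to mask the surface. Clarify it and match the spring dilution and medium. Third come the panels, where a different finish or oily residue can prevent bonding and call for better cleaning or plasma treatment.

The quickest check is bromophenol blue, which stains quat blue even after a water rinse. Compare a recent panel with an untreated one and, if available, a spring one. Weak or patchy colour points to dipping or panels, while matching colour points to the stock.

Then have the original operator and the student each coat old and new panels from a fresh bath, and test in triplicate with untreated controls, using both stocks if possible. If everything stays low, open fresh silane concentrate. When you get the raw counts, check the controls too, because poor recovery can cap the reduction you can measure.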